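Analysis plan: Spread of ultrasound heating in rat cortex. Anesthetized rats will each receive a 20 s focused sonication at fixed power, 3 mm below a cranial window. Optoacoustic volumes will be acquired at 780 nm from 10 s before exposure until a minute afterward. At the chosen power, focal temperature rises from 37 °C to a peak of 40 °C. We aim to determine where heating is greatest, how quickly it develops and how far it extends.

Heating will be read directly from the size of the signal gain. The signal is proportional to the product of the Grüneisen parameter, absorption and local light fluence. When brain is ablated, coagulation increases scattering and probably deprives the core of light, so the focus can turn downward mid-exposure and end up below its surroundings. Damage must then be sought as an interruption of the heating curve. A brief excursion to 40 °C does not coagulate brain, so conventional amplitude analysis is appropriate here.

1. We will register the volumes to correct for motion and calculate (S − B)/B for each voxel, where S is the signal and B is its baseline median.
2. We will mask voxels whose baseline is near the noise floor, along with those that fall as soon as heating begins, which are probably limited-view artifacts. Large vessels will also be masked because changes in blood content alter absorption.
3. We will average the last second of exposure into a gain map. Its peak, after light smoothing, will define the site of greatest heating.
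4. We will measure extent as the full width at half maximum along and across the beam. These widths will be reported as dimensions of the warmed region.
5. We will fit A(1 − exp(−t/τ)) to the focal trace, using only frames with the ultrasound on. The plateau A will describe the size of the response, and the time constant τ will describe its speed.
6. We will summarize peak position, widths, A and τ across animals, with their variability.

Findings with this kind of monitoring are not consistent across laboratories. The analyst should therefore confirm that an unsonicated region remains stable and that the focal signal rises or plateaus throughout exposure, then returns toward baseline.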